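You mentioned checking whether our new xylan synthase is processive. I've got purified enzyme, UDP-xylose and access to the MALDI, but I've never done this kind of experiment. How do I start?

Start with a time course using a large excess of one defined acceptor, so that a released chain rarely meets enzyme again. Xylohexaose is a good choice, ideally with a reducing-end label such as 2-aminobenzamide for easier detection.

Try 50 µL containing 0.5 mM acceptor, 3 mM UDP-xylose and 0.1 µM enzyme in your working buffer, or 50 mM HEPES at pH 7. Take 5 µL at 0, 2, 5, 15, 60 and 240 minutes and overnight, stopping each at 95 °C for five minutes. Include controls omitting enzyme, donor and acceptor in turn. Desalt, spot with DHB matrix and look in positive mode for sodium adducts spaced 132 Da apart.

Focus on samples with less than roughly 10% of the acceptor used, diluting the enzyme if necessary. A distributive enzyme gives mostly one addition, then gradually two and three. A processive one makes long products while most acceptor remains untouched. Long chains at late times fit either mechanism.

MALDI underrepresents long chains, and long xylans can precipitate, so check any pellet and confirm by fluorescence HPLC or HPAEC-PAD before calling it distributive. If it looks processive, start on labelled acceptor, then add a 20-fold or greater excess of unlabelled acceptor. Continued growth of labelled chains supports processivity, provided that adding both together suppresses labelled product.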